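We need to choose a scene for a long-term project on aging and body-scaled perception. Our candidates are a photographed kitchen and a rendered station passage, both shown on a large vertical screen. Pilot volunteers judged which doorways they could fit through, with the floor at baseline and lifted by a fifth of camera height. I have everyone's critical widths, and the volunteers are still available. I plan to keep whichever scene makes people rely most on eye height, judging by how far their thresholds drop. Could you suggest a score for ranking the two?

A drop in threshold arises in two stages: the lifted floor changes the eye height a person experiences, and the person uses that height to some degree in judging width. Your ranking concerns the second stage, but your scenes may differ in the first. Perceived eye level can lie above the vanishing point in one scene and below it in another, and it can follow a rising floor. If it starts at the vanishing point and follows halfway, your 20% manipulation becomes 10%, and complete reliance looks like half reliance. You could discard the better scene.

Measure the experienced change before ranking anything.

1. Rerun the doorway judgments, then present all four combinations of scene and floor with posture and viewing geometry preserved. Keep every doorway 90 cm wide.
2. Have each volunteer mark their perceived eye level with a thin, movable horizontal line. Average ten attempts per combination, split evenly between top and bottom starts, in randomized order. Use an empty screen as a check on bias unrelated to either scene.
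3. Convert each average to H = hD/d, where h is its on-screen height above the current doorway's foot, D is the doorway's simulated distance, and d is the viewing distance. Log its displacement from the vanishing point too, which shows how far eye level followed the floor.
4. For each critical width A, calculate A/H and A/G, where G is camera height minus the lift. Compare floors within volunteers, using confidence intervals. Reliance on eye height alone predicts a steady ratio.
5. Score each scene as (ΔA/A₀)/(ΔH/H₀), where the zero denotes baseline. One means full scaling. Repeat with G.

Report both sets of ratios and scores, since the subjective account is not firmly established. If the scenes differ only on the geometric score, they may simply shift perceived eye level differently. If the intervals are wide, postpone the choice. Subjective scores clearly below one may point to competing size cues, such as floor tiles.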